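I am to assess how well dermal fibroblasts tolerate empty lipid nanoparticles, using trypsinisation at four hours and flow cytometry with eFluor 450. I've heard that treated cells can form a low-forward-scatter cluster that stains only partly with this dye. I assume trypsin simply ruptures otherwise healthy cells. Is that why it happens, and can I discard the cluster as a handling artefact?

In treated HeLa, that cluster consists of membrane-damaged cells, and eFluor 450 misses about half. Empty particles also shift scatter, though fibroblasts need not follow suit. Rupture at harvest is only a candidate explanation, and the patchy staining could come down to ease of dye entry. The cluster grows with particle dose, so discarding it risks overstating tolerability.

I'll compare treated and untreated scatter, back-gate dye-negative cells, and stain unfixed split aliquots with propidium iodide/Annexin V, which labels the whole HeLa cluster. Any damaged population gets its own column in my report.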